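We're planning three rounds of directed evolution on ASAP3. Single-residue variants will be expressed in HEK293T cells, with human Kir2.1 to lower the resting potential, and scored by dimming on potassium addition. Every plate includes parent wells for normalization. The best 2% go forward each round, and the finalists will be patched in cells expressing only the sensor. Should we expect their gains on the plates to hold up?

Drift between plates is what most people would ask about, and your parent wells cover it. I would look instead at the accessory protein that is present throughout selection and absent at the end. Selection rewards anything that raises the score. If part of the assay handicaps the candidates, escaping that handicap counts as much as real improvement.

Kir2.1 is such a handicap. At equal DNA masses it roughly halves ASAP3's response and displaces the midpoint positive, even with voltage clamped. Suppression doesn't depend on ions passing through it, and probably comes from contact with the sensor. Single mutations in this sensor family can move the loss between about 15% and 65%, so two equally good variants could score more than twofold apart.

Expect, then, that some gains may shrink or vanish at the patch rig, because what you selected was Kir2.1 resistance. Parent wells can't correct a loss that differs between variants, and patching finalists won't recover better sensors already thrown away.

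Replace Kir2.1 before round one. Chicken Kir2.2 is a sensible first candidate, as it costs the related rEstus-NI a tenth of its response or less. You'll need to establish that it hyperpolarizes your cells enough, so titrate its DNA against measured resting potential. Then clamp ASAP3 and several variants from −120 to +80 mV, with and without it. Start evolving once losses and midpoint shifts are small and the variants rank alike in both conditions.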